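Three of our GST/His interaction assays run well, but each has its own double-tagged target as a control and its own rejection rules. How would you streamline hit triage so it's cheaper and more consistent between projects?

I'd replace the three controls with one shared GST-His protein and use a single set of rejection rules. These controls mostly detect interference with the tags and readout, which should be common to all three projects if the detection reagents are the same. A double-tagged target can also respond to real binders, so your current rules may be discarding some.

1. Make one large batch of His-tagged GST and freeze single-use aliquots. Use it below the hook point, at a signal similar to the primary assays.
2. Align buffer, detergent, DMSO and incubation time where possible. Otherwise, run the shared control in each assay's buffer.
3. Before switching, compare it with the existing controls at matched protein concentrations on 20 to 30 compounds per project, including known artefacts, real inhibitors and past rejects.
4. Retest new hits in duplicate at the screening concentration in both primary and control, then titrate only the survivors and borderline cases.
5. Start by advancing compounds with at least tenfold selectivity over the shared control, rejecting those below threefold and reviewing the rest. Check those cutoffs against your historical data.
6. Confirm survivors with fresh material and an orthogonal binding assay.

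Record results by compound batch in a shared database, so nobody pays to identify the same artefact twice. If the targets are unrelated and screen the same library, comparing primary results also gives you a free counterscreen.

Keep the old double-tagged targets for ambiguous cases, but don't reject on them alone. A compound that lowers one while sparing GST-His may be binding the target or just aggregating it, so check by SPR or thermophoresis with GST-free protein.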